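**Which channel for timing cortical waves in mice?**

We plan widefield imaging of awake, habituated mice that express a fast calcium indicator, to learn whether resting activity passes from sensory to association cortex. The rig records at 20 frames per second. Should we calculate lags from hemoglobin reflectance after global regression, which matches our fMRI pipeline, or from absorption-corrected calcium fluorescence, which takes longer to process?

**Best answer**

Anesthetic effects would be the standard objection, but your animals are awake. Look instead at the slow step between one of your signals and the event you want to time. When such a step takes longer in some places, events that happen together appear in succession.

Reflectance depends on vessels responding, so a slow vascular bed could pass for the destination of a neural wave. In human resting BOLD, lags most likely reflect local hemodynamic response timing more than blood transit. Synchronous stimulation can produce similar patterns, and network signals carry them too, so global regression isn't a dependable cure. Results vary between labs, and for mice this is only a suspicion, with size and direction unknown.

Use the corrected calcium signal, and keep reflectance for a check. Map lags in both channels at rest and during a wide-field visual stimulus. If vessels create the ordering, the stimulated area's hemoglobin lags should resemble its resting ones, while calcium onsets should be much closer together. Claim propagation only where calcium supports it.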